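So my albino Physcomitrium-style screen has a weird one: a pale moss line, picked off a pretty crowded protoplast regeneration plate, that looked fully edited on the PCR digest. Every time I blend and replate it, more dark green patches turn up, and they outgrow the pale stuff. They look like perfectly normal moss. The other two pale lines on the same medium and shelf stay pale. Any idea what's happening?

Your line is most likely a mixture of edited and wild-type moss. On a crowded plate it's easy to pick up a few filaments from a neighbour, and a regenerant can also be mosaic if editing happened after the first division. A small wild-type fraction escapes the digest, then blending spreads it around and its faster growth does the rest. Reversion is much less likely, and the two stable lines argue against the medium or lighting.

1. Genotype green and pale patches separately, alongside wild type, and sequence the products. Wild-type sequence in the green tissue supports a mixture, while an in-frame edit suggests a second, functional allele in a mosaic or a passenger colony.
2. Stop blending this stock. Pick single pale filament tips under the dissecting microscope, space them well apart and repeat once they've grown. Include about 0.5% glucose, since pale tissue may struggle without sugar.
3. Genotype several subclones again, then blend and replate two or three times to confirm that they stay pale before storing them.
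4. If green returns, make protoplasts and plate them thinly enough to pick isolated regenerants. Only if it reappears in a true single-cell line would I investigate an unstable allele or a suppressor.

Carry on with the other two lines meanwhile, and repeat any measurements made on the mixed one.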